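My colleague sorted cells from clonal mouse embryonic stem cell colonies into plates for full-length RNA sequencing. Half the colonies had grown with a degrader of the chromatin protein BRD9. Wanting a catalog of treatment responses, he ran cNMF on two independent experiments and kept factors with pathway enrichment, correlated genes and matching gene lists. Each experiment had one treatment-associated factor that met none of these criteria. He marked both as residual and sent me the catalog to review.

Those filters would also reject a real rise in variability, where cells derepress different genes and the lists change between experiments. Restore both factors for testing. Shuffle each gene across cells and refit at the same rank. Look for lower similarity among high-usage cells, and a stronger correlation between usage and colony dispersion, than shuffled factors give. Then match depth, check within treated colonies and seek independent chromatin evidence. This reading is unproven for BRD9, so catalog a variability axis only if the checks agree.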